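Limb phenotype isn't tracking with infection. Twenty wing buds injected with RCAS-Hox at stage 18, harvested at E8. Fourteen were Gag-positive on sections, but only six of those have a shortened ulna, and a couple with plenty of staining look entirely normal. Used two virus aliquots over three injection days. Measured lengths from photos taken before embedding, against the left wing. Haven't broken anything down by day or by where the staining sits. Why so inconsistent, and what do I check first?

Most likely the virus missed the ulnar precursors or reached them too late. Gag at E8 shows at best where it eventually spread. Check in this order:

1. Rescore sections blind for staining in the ulna and its perichondrium, then plot that against the right/left length ratio. If they track, inject posteriorly and earlier, around stage 10 to 12.

2. Sort by aliquot and day. Clustering suggests titre or technique, so retitre and aim for at least 10^8 infectious units/ml.

3. Run a Hox in situ on the well-stained normal wings. Gag without Hox suggests insert loss or endogenous Gag, which can be patchy and varies between embryos, though its frequency in limbs is unknown. Check with an antiserum or probe specific to your vector's envelope subgroup. If positive, make fresh, low-passage virus. If negative, rescore all wings by envelope.

4. Remeasure blind, since tilt can hide modest shortening, and confirm the left wings are uninfected. Next time, measure some as cleared Alcian blue preparations alongside RCAS-GFP controls.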